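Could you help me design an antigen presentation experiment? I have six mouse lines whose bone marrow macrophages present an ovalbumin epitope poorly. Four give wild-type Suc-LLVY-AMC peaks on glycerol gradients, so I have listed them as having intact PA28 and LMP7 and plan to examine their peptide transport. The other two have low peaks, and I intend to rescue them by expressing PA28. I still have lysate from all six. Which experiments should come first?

Begin by blotting all six lysates for PA28β and LMP7, because both follow-ups depend on a grouping that cleavage cannot support. A macrophage lacking PA28α/β can give an almost wild-type peak. One lacking LMP7 builds its cores with β5 and may also look normal. Your four transport candidates could therefore include either defect.

Alongside them, take wild-type and both kinds of knockout macrophages through your blots and gradients. Published results are mixed, with LMP7 loss apparently decreasing, sparing or increasing cleavage for reasons still unresolved. Use replicates of your own controls to decide what counts as a change.

Then regroup the lines:

- Where PA28 is low and the peak is preserved, try PA28 rescue.
- Where LMP7 is low, try restoring it, whatever the peak shows.
- Where PA28 and activity are both clearly low, suspect a second defect and blot core α-subunits before attempting rescue.
- Where both bands and the peak are normal, pursue transport, remembering that PA28β can miss selective PA28α loss or failed docking.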